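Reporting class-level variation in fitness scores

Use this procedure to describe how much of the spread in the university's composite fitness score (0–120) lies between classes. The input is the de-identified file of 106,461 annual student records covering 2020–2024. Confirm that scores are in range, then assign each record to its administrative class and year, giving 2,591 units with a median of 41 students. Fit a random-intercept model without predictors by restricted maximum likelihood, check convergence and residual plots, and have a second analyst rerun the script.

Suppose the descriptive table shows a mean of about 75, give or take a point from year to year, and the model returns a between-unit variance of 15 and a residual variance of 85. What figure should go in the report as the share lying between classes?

The share you want is the between-unit variance divided by the total, or 15/(15 + 85). If that proved wrong despite clean range checks, good diagnostics and a matching rerun, I would look first at how the units were defined, since all of those checks take the grouping as given.

Because each unit is a class in a particular year, any university-wide shift in test conditions is counted as variation between units. To account for even half of the 15, the yearly means would need a standard deviation of nearly three points. Yours move by about one point, contributing a variance of roughly one at most. Removing that gives 14/99, or about 14%, which leaves the description essentially unchanged.

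The grouping also ignores the fact that students recur across years. However, each student ordinarily appears only once within a class-year, so repetition does not make the members of a unit more alike. A class that happens to contain fit students will carry them into the next year, but the model already allows for chance variation in unit means, roughly 85/41, or two variance units. Repetition would make a naive confidence interval too narrow without appreciably inflating the estimate.

Finally, classes may differ because of their sex mix, subject or year of study. That would matter if you claimed that classes cause differences in fitness, but those differences properly belong in a description of how much variation lies between them.

Report 15%, an intraclass correlation of 0.15. I would write: "In an unadjusted random-intercept model, 15% of the variance in fitness scores lay between classes, defined as class-year units, and 85% lay within them."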